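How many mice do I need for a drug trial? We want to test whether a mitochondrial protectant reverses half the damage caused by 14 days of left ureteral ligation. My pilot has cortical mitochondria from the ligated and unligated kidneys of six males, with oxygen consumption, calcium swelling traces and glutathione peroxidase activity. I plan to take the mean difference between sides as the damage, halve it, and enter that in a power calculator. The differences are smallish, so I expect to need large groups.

Hold off on the calculation, because your pilot has not measured the damage you want to reverse. By day 14, mitochondria in the unligated (contralateral) kidney can be substantially impaired too. That kidney takes on extra filtration and shares the animal's circulating signals. Your difference is:

Ligated − contralateral = (ligated − sham) − (contralateral − sham).

Shared damage cancels, so your target could be far too small. A drug that helped both kidneys equally would also appear to do nothing. Run a new pilot first.

1. Include concurrent sham-operated mice, harvested on day 14. Process sham, contralateral and ligated kidneys together at equal protein concentration.
2. Estimate all three differences with confidence intervals, pairing kidneys from the same mouse. Accept the contralateral side as normal only if its interval against sham excludes a meaningful change.
3. Do this for each endpoint, testing respiration on both pyruvate plus malate and succinate plus rotenone. The first can look normal while the second is impaired. Glutathione peroxidase can rise on the contralateral side alone, mimicking a loss on the ligated side.
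4. Report absolute absorbance at 520 nm beside the calcium response, (initial − final)/initial. Normalizing hides a low baseline, and already swollen mitochondria may respond little.
5. Use EGTA and cyclosporin A controls to check whether low absorbance reflects permeability transition, since purity also affects scattering. Compare mitochondrial recovery, although similar yields do not prove health.

Then set your target to half the ligated-minus-sham difference on your primary endpoint, and enter it with the standard deviation among ligated kidneys. Keep shams in the drug trial too.

The evidence for contralateral impairment is narrow, so let the new pilot establish its size in your strain. Your present data cannot distinguish mild injury from substantial injury on both sides.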